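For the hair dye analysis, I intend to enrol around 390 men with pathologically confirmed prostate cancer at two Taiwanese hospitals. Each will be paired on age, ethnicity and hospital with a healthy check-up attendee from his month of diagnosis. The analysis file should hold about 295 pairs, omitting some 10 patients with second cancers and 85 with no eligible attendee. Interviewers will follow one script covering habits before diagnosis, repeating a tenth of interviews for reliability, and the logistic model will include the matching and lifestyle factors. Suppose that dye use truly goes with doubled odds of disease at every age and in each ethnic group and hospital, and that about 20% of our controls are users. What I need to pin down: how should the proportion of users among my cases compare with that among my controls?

Let's follow the men from diagnosis to the final table. We start with 390, lose 10 with second cancers, and lose 85 without a partner. Those 85 may well be older, since check-up attendees tend to be younger, and their dye habits may differ. But we drop them for lack of a match, and we have stipulated the same odds ratio in every age, ethnic group and hospital. Their loss changes whom we describe while leaving the doubling intact.

Next we pair the rest, which makes controls resemble cases on anything linked to dye use through age or hospital. That can pull the pooled odds ratio slightly below 2, but unless use varies enormously between strata, we lose only a percentage point or so among cases.

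Then we interview them. Unequal recall could shift the reported proportions, but dyeing is a memorable habit and everyone gets the same script, so we expect little movement.

Now we do the arithmetic. Controls at 20% have odds of 0.25, doubling gives 0.5, and that converts to one in three. We should therefore expect about 33% of cases to be users against 20% of controls, or roughly 98 versus 59 men in 295 pairs, give or take sampling error.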